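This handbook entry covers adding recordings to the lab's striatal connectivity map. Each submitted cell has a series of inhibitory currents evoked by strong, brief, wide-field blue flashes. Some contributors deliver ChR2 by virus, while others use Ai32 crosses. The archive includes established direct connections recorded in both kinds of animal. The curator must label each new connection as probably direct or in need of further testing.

1. Sort recordings by expression route. Reporter currents can begin later, presumably because less ChR2 brings axons to threshold more slowly, so a shared latency cutoff could reject direct connections.
2. Measure flash-to-current onset in every sweep, and calculate each cell's mean and standard deviation. The standard deviation is the jitter, which averaged traces conceal.
3. Plot onsets in recording order, because drift can masquerade as jitter.
4. Compare the mean with an established direct connection from the same route, under matched light and temperature. This accounts for the route's delay.
5. Apply the same low-jitter standard to both routes. A fixed delay does not change a standard deviation, so a looser allowance for Ai32 could admit indirect responses.
6. Label cells with matching latency and low jitter as probably direct. For scattered onsets or failures, vary light power and consider polysynaptic recruitment, since marginal stimulation can look similar.
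7. Verify the shared jitter standard against our reference recordings. Its support comes from one pathway, and sparse inputs may behave differently.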